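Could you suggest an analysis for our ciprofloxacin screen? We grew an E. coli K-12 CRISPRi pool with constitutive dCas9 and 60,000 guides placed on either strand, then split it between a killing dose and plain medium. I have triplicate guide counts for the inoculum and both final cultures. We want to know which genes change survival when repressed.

Score template-strand guides separately, as partial loss-of-function alleles. Strong guides, which pair with the coding strand, remove ribosomal knockdowns before treatment. Template-strand guides repress mildly and persist, so discarding them or averaging across strands hides hits.

Where strong guides have vanished, average log2(stressed/untreated) frequencies over each gene's template-strand guides. Compare with non-targeting or neutral intergenic controls, and plot by functional class. Expect ribosomal genes to shift together toward tolerance, although a flat gene remains inconclusive. Confirm protection with absolute colony counts, because slow growth alone can mimic enrichment.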